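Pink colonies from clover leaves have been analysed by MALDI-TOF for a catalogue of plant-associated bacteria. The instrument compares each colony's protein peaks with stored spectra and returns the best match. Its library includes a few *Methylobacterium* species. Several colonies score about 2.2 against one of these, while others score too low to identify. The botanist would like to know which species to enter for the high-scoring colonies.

The procedure follows from how a score arises.

1. Many peaks come from conserved ribosomal proteins. Sister species can therefore share numerous peaks despite substantial differences across their genomes.

2. The score reflects peak agreement. Distant relatives lose enough matching peaks to fail, while a close relative may stay above 2.0. Low scores elsewhere thus cannot validate a high one.

3. The software can return only stored names. An absent sister species tends to receive its neighbour's name, and a PCR with shared primer sites can repeat the mistake.

4. It follows that, wherever close relatives are missing, the entry should read "*Methylobacterium* sp."

5. A species name needs finer evidence. Compare almost complete 16S with type strains, then require placement inside a species cluster in a bootstrapped tree of concatenated housekeeping genes. Decide uncertain cases by two-way average nucleotide identity, with 95–96% as the boundary.

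This argument shows that the error is possible without giving its frequency, and laboratories have had mixed outcomes. Check your own system by adding sequence-confirmed spectra and seeing whether the nearest relatives separate.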